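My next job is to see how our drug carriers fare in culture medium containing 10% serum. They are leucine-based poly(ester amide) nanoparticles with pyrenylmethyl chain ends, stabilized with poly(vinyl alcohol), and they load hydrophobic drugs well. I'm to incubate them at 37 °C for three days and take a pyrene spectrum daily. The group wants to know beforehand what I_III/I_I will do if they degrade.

The easy prediction is a fall as pyrene escapes a greasy core. But that infers a probe's environment from a different property of its host. A tethered reporter sits wherever its chain puts it, and after cleavage it may associate with whatever is nearby. Neither end of that journey can safely be guessed.

Good drug loading therefore doesn't tell me where my label starts, and serum albumin could bind the fragments afterwards. If I wait for a fall, I could report degrading carriers as stable. Daily readings could also miss an entire early excursion.

What I can rely on comes from related particles in water. They read about 0.61 when intact, nearly the same as aqueous pyrene, for reasons that remain uncertain. Hydrolysis takes them up to 0.67–0.69, and with proteinase K the ratio can turn partway down again after peaking, well before everything is digested. I'll tell the group that I suspect a rise, but that neither direction nor size is established in serum.

To settle it, I'll hydrolyse a portion in 2 mM NaOH for 24 hours at 37 °C, neutralize it, and compare it with intact particles in the same medium, subtracting medium blanks. I'll check for an immediate shift on mixing, then sample every few minutes before widening the intervals. If a rise develops, I'll measure it from the intact baseline, confirm cleavage by mass spectrometry, and compare rates by the time of any peak.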